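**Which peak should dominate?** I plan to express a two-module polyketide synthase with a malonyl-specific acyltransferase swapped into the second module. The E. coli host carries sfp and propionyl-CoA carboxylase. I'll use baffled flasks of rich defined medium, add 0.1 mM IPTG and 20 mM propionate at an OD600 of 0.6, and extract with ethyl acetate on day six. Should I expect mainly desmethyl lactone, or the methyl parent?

**Best answer.** You are changing what the system consumes while leaving its provisions as they were. A supply that serves one purpose can have little to spare, and the shortfall then looks like inability. Nematode larvae, for instance, mature on a standard ration of heat-killed bacteria but can arrest after a modest dilution, probably because heating leaves some nutrient barely sufficient.

Your cells likewise make enough malonyl-CoA to grow, but little remains for a synthase, especially in stationary phase. Meanwhile, propionate boosts its competitor, methylmalonyl-CoA. The methyl peak may well dominate, even by twentyfold or more, and you could spend months redesigning a good swap.

To see what the domain can do, raise its substrate. Introduce Rhizobium trifolii matC and matB, which import malonate and join it to CoA, and add 20 mM neutralized sodium malonate at induction. Keep the propionate for the rest of the synthase. The ratio can move more than a hundredfold toward desmethyl, although domains differ. Report both titres, and count a propionate-only result as undetermined.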